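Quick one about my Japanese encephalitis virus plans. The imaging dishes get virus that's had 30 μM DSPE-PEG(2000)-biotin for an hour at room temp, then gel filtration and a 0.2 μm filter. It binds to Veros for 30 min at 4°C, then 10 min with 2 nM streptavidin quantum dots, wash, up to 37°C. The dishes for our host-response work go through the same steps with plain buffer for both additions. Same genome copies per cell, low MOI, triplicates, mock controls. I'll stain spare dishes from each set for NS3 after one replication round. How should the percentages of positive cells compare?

If your two sets ended up with different infections despite clean mocks, I'd look first at the lipid step, because matching genome copies doesn't match infectivity. PEG could hinder attachment, or the lipid could damage particles. That would take substantial insertion, though, and the flavivirus membrane lies largely beneath a tight protein shell. An hour with 30 μM of this mild lipid should leave most E protein available. Losses from room temperature, the column and the filter are shared, and any difference in recovery drops out if you measure genomes after filtration.

Next I'd consider the quantum dots, which are multivalent and not much smaller than a virion. Mixed with free virus, they could clump it and reduce the number of cells infected. You add them after attachment, briefly and in the cold, so they have little chance to aggregate particles or block binding. They might slow entry slightly, but a delay of minutes would barely register in NS3 staining many hours later. At low MOI, the positive fraction is nearly proportional to infectious dose, so saturation won't hide a real loss. Halving infectivity would turn 10% positive into about 5%.

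I'd expect about the same percentage of NS3-positive cells in both sets, within dish-to-dish scatter, with negative mocks. For example, an effective MOI of 0.1 should give roughly 10% in each. Read NS3 in a channel clear of the quantum dot emission. A match would support treating the imaging and host-response dishes as comparably infected, and I'd go ahead as planned.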